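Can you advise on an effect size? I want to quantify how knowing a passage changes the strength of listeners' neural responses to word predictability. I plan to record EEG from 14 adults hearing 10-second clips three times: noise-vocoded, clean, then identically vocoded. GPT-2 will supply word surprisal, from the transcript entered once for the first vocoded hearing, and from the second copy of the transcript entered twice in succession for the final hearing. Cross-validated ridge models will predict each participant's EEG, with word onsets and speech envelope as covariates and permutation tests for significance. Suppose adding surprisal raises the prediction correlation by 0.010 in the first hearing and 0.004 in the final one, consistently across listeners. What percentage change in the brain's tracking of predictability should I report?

You shouldn't report a percentage change in neural tracking from this comparison. The gain falls by 60%, but that could happen with identical brain responses in both hearings.

GPT-2 readily copies from its context. A 10-second clip contains only about 25–30 words, so once the second copy begins, the model predicts nearly every word almost perfectly. Surprisal collapses towards zero, and its remaining variation lies mostly in the opening words and a few odd tokens. Rescaling cannot restore the lost pattern. This predictor will explain little beyond word onsets even if listeners respond to unexpected words exactly as before. Because everyone gets the same predictors, consistency across listeners and permutation tests offer no protection.

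Fit both hearings with the same single-copy surprisal values, covariates and cross-validation procedure. Report the paired difference in prediction gain with a confidence interval, and compare the surprisal response weights, since prediction correlations also depend on EEG noise. Separately, you can test which surprisal version better explains the final hearing.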